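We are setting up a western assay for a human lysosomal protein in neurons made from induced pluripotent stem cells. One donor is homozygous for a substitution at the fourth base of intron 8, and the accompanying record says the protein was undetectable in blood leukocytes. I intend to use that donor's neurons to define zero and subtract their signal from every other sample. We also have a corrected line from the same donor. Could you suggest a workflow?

First establish zero with neurons carrying a validated deletion of the gene, ideally made in your corrected line. Until then, expect the donor's neurons to contain some protein. A +4 substitution can weaken splicing without abolishing it, and a leukocyte blank does not establish absence in neurons. Mouse fibroblasts with the Atchoum splice allele likewise contain GCN2, despite its reported loss in macrophages. Subtracting real protein would make every sample read too low.

Next, differentiate the corrected, donor and deletion lines together, and blot them on one membrane under each condition your assay will use. Check whether your epitope would survive an in-frame skip of exon 8, since such a product could run close to normal size.

A donor band that is absent from the deletion indicates residual protein. A band in all three lines points to cross-reactivity. Report the remaining fraction as the donor's loading-normalized signal divided by the corrected line's, without assuming that this protein is functional.

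Use the donor neurons as your blank only if they prove as empty as the deletion.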